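I would have taken the speed of fluorescent fat cells in fly pupae for their natural pace. According to my reading, though, the actin reporter Utrophin-GFP slows them, probably by stabilising the filaments that it shows so nicely.

Similarly, antibody used to mark von Willebrand factor leaving endothelial cells traps it at the exit. Together with an actin-disrupting drug, this promotes fusion between secretory granules, which then looks like the drug's doing. Both labels interfere with working machinery.

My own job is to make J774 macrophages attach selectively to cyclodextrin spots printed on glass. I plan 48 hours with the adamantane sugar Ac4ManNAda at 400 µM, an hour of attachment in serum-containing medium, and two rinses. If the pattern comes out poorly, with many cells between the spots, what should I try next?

More label is tempting, but mine also sits on live cells that may respond to it. With adamantane in place of reporter or antibody, and adhesion as the disturbed process, I could be making cells generally sticky and blaming the printing.

In RAW 264.7 cells, this treatment alone increases dish adhesion and CD11b, with CD86 and F-actin near lipopolysaccharide-induced levels but no nitric oxide. Soluble adamantanes partly reproduce the activation, whereas ManNAc doesn't. For J774, I can only suspect it.

So I'll compare those markers and adhesion to plain glass after vehicle, full reagent, amantadine (up to 800 µM) and ManNAc (2 mM). If the tag raises them and the sugar doesn't, I'll try lower doses, checking that labelling remains usable.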